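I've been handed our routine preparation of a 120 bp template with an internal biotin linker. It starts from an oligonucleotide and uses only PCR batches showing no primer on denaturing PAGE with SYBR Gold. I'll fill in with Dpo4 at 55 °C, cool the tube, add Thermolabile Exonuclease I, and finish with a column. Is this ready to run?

I pause at carrying a live enzyme into a second incubation, because a mixture keeps making products while it has something to work on. Dpo4 stays active at 37 °C and can extend loosely paired primers into dimers that survive Exonuclease I. With primers left over, I'd have to remove polymerase and dNTPs first.

But that side reaction needs a supply of primers, and these batches have none detectable by a sensitive stain. That is exactly the condition under which direct digestion gives clean template.

So I'll run it as written, adding 0.5 µl of exonuclease per 100 µl of cooled bypass reaction. It gets 4 minutes at 37 °C, waits on ice while the block heats, and gets 1 minute at 80 °C. Then I'll column-purify with two washes and elute in 10 mM Tris-HCl, pH 8.0.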